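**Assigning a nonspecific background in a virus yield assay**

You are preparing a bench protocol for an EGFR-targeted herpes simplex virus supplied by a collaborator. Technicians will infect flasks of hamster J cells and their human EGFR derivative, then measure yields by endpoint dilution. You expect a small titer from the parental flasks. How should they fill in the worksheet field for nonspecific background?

Parental J cells support blockable replication of this virus, at around 1% of the engineered line's yield. Cetuximab reduces it to background, and hamster EGFR is the probable entry route. Copying the parental titer into that field would mislabel a specific signal.

**Procedure**

1. Prepare untreated, cetuximab and isotype flasks for each line.
2. Keep each antibody at 83 µg/mL from 1 hour before the 1.5-hour inoculation until 24 hours after it.
3. Stain spare parental cells for EGFR.
4. Compare titers within each line. Record a loss seen only with cetuximab as specific. If the isotype also lowers the titer, investigate a nonspecific antibody effect.
5. Confirm that inhibition levels off with more cetuximab and that the remainder approaches the titer of a virus bearing an irrelevant antibody. Partly blocked engineered cells could give a worse background than the parental cells would.

**What to enter**

Once the block proves complete and specific, enter each line's blocked titer as its background, and list the blockable parental yield separately.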